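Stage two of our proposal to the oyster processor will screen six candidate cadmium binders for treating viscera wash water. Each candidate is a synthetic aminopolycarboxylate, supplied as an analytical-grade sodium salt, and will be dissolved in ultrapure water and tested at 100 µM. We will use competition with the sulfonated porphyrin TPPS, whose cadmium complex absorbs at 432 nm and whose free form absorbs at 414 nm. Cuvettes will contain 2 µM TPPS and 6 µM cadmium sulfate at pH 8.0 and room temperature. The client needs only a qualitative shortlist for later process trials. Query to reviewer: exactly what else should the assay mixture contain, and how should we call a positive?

What we record is whether the porphyrin is holding cadmium, and we want that to tell us whether a candidate has taken the metal away. Acid can release it too, since metalation displaces two protons, and our salts will differ in basicity. So we need a buffer that barely binds cadmium. HEPES at 10 mM easily covers 100 µM candidate, whereas citrate or Tris would compete and phosphate could precipitate the metal.

Could the spectrum stay put despite good binding? That would worry us with a metal locked into the ring, but cadmium is large, sits above the plane and exchanges readily, so we need no catalyst or heating. Nor must the starting porphyrin be fully metalated, because we compare against the same mixture without candidate. With roughly seventeen times more candidate than cadmium, a useful binder should shift it plainly. All six may do so, which would prevent ranking but still answer a qualitative question.

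Could it move without binding? These ligands should not absorb appreciably near the Soret bands, and as anions they have little reason to associate with anionic TPPS. Aggregation is unlikely at 2 µM and pH 8, so surfactant adds nothing. Zinc, copper and protein would complicate real wash water, but analytical-grade salts in ultrapure water give us nothing to mask, and performance in that matrix belongs to the process trials. Bleaching would lower 432 nm without restoring 414 nm, so reading both bands already distinguishes it.

Let's add only 10 mM HEPES, adjusted to pH 8.0 with NaOH. Form the cadmium complex, add candidate, and read once the spectrum is steady, alongside TPPS-only and TPPS-plus-cadmium references. We call a positive when 432 nm falls and 414 nm rises, both at least halfway toward the TPPS-only values. I am confident this will give a sound qualitative shortlist.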